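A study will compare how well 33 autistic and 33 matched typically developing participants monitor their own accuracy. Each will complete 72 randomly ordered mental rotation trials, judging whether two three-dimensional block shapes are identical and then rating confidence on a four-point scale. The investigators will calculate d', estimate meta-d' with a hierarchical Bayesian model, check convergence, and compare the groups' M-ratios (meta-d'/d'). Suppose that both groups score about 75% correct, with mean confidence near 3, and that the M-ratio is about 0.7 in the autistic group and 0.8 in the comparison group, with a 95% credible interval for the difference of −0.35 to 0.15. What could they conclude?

I start with each participant's internal evidence about the shapes, which becomes a choice, then a confidence rating, and finally an estimate of how well confidence separates correct answers from errors. At 75% correct, d' is roughly 1.35 if responding is unbiased, so the ratios imply meta-d' values of roughly 0.95 and 1.1.

Could something be lost when confidence becomes a rating? If people pressed 3 almost every time, little information would survive. But a mean near 3 leaves room on both sides, the model fits confidence criteria separately, and ratios of 0.7 to 0.8 show that the ratings do track accuracy. With accuracy and mean confidence similar between groups, I see no sign that task difficulty or scale use is distorting the comparison.

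Next, the ratings are divided between correct and incorrect trials. Each person supplies only about 18 errors, spread over two responses and four confidence levels, so individual ratios will be noisy. Hierarchical fitting is suited to this, and the remaining uncertainty appears in the interval. That width matters: a difference of −0.35 would be a reduction of over 40% from the comparison value, while 0.15 would be a modest advantage.

I would conclude that both groups monitor their accuracy on this task, with estimated efficiency somewhat below ideal, and that there is no clear evidence of a group difference. The estimate is −0.1, but the data are compatible with no difference or a sizeable autistic disadvantage, so they establish neither impairment nor equivalence.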